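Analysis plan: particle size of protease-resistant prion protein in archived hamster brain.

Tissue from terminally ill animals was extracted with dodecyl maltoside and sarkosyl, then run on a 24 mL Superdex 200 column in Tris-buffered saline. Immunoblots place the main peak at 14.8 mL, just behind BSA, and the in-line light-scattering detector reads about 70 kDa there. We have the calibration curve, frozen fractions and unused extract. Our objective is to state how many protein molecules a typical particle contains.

Sedimentation will decide the reported size. In detergent-free buffer, large prions apparently stick to the matrix until the sample's trailing micelles release them near BSA. Those micelles can also dominate scattering, so both existing measurements could be describing detergent.

Late-disease particles are mostly hundreds of kilodaltons to megadaltons, depending on the lab, whereas small oligomers can predominate early in infection or after in vitro amplification. Results are mixed across labs, so we will test this preparation.

1. We will assay fractions from before the void until well after the micelles, labeling them only by volume.
2. We will inject detergent alone at the sample's concentration. If it reproduces the scattering peak, that mass will not be assigned to protein. Micelle concentration will be estimated as (total detergent − critical micelle concentration) / aggregation number.
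3. We will repeat the run with both detergents in the buffer. A shift to about 9–13 mL will suggest adsorption and will not be assumed to mean reassembly.
4. As the main test, we will run the load and peak fraction on sucrose velocity gradients beside monomer and size standards, including a gradient containing detergent. Sample density will match the gradient top to prevent concentration and reaggregation at an interface. True small oligomers will stay near the top.
5. We will measure seeding activity before and after 300 kDa ultrafiltration. A large loss will count only as support, since membranes also adsorb protein.
6. For approximate mass, we will spin samples and standards without a gradient at several forces for a fixed time, finding the force that gives a top-to-bottom supernatant concentration ratio of 0.5. We will fit log mass against log force for the standards and extrapolate. Elongation and bound lipid probably bias this estimate low.

If methods disagree, we will report the sedimentation bound with source, disease stage and standards, without excluding a minor oligomer population. Until then, the entry will read "size undetermined, probably large multimers".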